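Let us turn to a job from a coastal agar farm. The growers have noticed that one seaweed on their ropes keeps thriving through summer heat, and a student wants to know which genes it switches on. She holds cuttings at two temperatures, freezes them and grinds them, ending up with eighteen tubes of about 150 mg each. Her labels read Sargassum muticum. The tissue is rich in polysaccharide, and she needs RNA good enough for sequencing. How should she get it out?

A hasty answer would hear "agar farm", prescribe columns, and probably leave her with too little RNA. When is that prescription right? It is right when the tissue itself is an agar-producing red, such as Gracilaria. There, quick guanidine lysis and a silica column give several times the yield of CTAB, and polysaccharide alone is no reason to avoid them.

But read her labels. Sargassum is a brown seaweed, whatever ropes it grows on. Browns contain abundant phenolics and viscous alginate, which is the likely reason columns do badly with them. So the familiar choice for difficult tissue, CTAB with lithium chloride, is the right starting point.

She should lyse the frozen powder in CTAB buffer, extract with chloroform without phenol, and precipitate the RNA from the aqueous phase with lithium chloride. Then she washes the pellet, dissolves it and treats it with DNase. Since species and seasons differ, she should first try one batch of spare powder in triplicate, looking for enough RNA and a 28S/18S ratio of at least 1.0.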